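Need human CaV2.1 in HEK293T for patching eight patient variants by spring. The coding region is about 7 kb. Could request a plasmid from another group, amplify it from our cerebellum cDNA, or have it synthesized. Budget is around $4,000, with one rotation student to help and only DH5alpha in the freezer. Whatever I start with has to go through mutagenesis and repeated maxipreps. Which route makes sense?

I'd request a human plasmid that has already produced published currents, and keep synthesis as the backup. It costs almost nothing and gives you a known baseline for the variants. Skip the cerebellum cDNA, since a 7 kb, heavily spliced transcript with GC-rich stretches could consume the whole rotation.

1. Check Addgene, write to two groups and get a synthesis quote this week. Ask for the map, growth conditions, and beta and alpha2delta plasmids, which you need for good currents.
2. Confirm that the isoform contains all eight positions and matches the patient numbering. Check exon 37a versus 37b and whether it has the long exon 47 tail, which carries the CAG repeat.
3. Buy NEB Stable or Stbl3 cells, because calcium channel cDNAs often rearrange in DH5alpha. Grow at 30 °C, pick small colonies and start maxipreps from fresh plates, harvesting before saturation.
4. Get whole-plasmid sequencing on arrival, then patch the wild type before making mutants. Start with equal molar amounts of the three subunits plus a little GFP, and record at 48 to 72 hours in 5 to 10 mM barium.
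5. Make each variant in a 1 to 2 kb fragment, by PCR or synthesis, and swap it in between unique restriction sites. This avoids amplifying the whole plasmid. Sequence every maxiprep, at roughly $15 to $30 each.

That should cost around $2,000 to $2,500, including cells, enzymes and preps.

If no plasmid is on its way within three weeks, or it keeps rearranging, order the gene cloned into a CMV vector. Have it recoded to reduce repeats and cryptic bacterial promoters, with unique sites about every kilobase. Routine codon optimization aims at expression and can leave a gene unstable, so if you're replacing a clone that rearranges, ask for synonymous codons as different from it as practical, with the vendor's optimizer off. This isn't a proven fix for CaV2.1, so resequence after regrowth before making mutants. Allow roughly $2,000 to $3,500 and four to eight weeks for synthesis, which makes the budget tight, so hold off on other large purchases until you know.

Get a quote for outsourced mutagenesis too. If the student is new to cloning, it may be the best use of any spare money.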